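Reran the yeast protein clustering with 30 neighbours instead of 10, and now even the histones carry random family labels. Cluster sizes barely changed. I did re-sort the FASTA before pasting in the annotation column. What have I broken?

You've most likely broken only the pairing of proteins and labels. If the annotations and cluster results are in different orders, pasting them together scrambles the labels while leaving cluster sizes intact. Changing from 10 to 30 neighbours might merge related families, but it wouldn't randomise histones.

1. Look up a few proteins by their original IDs. HHT1 and HHT2 (YBR010W and YNL031C) encode identical H3 proteins and should cluster together. If they do, but their pasted labels are wrong, the annotation column is the culprit.

2. Rebuild the table by joining on systematic ORF name, using pandas `merge` with `how="left"` and `validate="one_to_one"`, or an exact-match XLOOKUP. Check for unmatched IDs. You won't need to recluster.

3. If the histones are scattered even by ID, the program's numeric indices were probably translated using the wrong FASTA order. Map them back using the exact file that built the similarity matrix. If that order is lost, regenerate the matrix and clustering from a single FASTA.

If you're still unsure, rerun at 10 neighbours with the current files and the same labelling step. Scrambled labels there too would clear the neighbour setting.

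Recalculate any accuracy scores from the corrected table before comparing 10 with 30, and save an index-to-ID list with each run so sorting can't catch you again.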